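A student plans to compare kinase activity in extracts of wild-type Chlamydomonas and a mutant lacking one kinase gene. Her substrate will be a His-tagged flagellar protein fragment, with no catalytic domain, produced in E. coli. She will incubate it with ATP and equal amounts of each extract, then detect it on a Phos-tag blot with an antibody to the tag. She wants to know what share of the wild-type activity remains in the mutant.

**Question 1. Would a slow band in the mutant lane prove that some activity remains?**

It would not. The blot shows the state of the substrate at the end, including any phosphate present at the beginning. Some proteins are already phosphorylated when purified from E. coli, and lacking a catalytic domain is no protection. Her fragment may be one of them. In that event, even an inactive extract could give a slow band, and dividing the mutant's signal by the wild type's would exaggerate the activity left in a weakened mutant.

**Question 2. How should she prepare the substrate?**

She should test a little before processing the batch. Two portions are incubated, only one with alkaline phosphatase, and run on a Phos-tag gel, with a conventional gel to confirm equal amounts. One band in the same place in both lanes means that she can use the protein directly.

If the enzyme turns a slow band into the fast form, she should treat the batch to increase the unphosphorylated supply. Suitable conditions are 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂ for 6 hours at 37 °C. Residual phosphatase would compete with the kinases, so she must separate it out, for instance with Ni-NTA beads followed by dialysis. She should then confirm that wild-type extract shifts the treated fragment.

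**Question 3. What should she measure and calculate?**

Treated protein is not guaranteed to be free of phosphate. Using one preparation throughout, she needs a time-zero sample for each extract and an incubation with no extract. For every lane, P = slow signal/(slow signal + fast signal). At a time when product is still accumulating linearly:

Remaining share = (mutant P − mutant P at zero)/(wild-type P − wild-type P at zero).

She should report this value, and conclude that the mutant retains detectable activity only if its P consistently exceeds both controls.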